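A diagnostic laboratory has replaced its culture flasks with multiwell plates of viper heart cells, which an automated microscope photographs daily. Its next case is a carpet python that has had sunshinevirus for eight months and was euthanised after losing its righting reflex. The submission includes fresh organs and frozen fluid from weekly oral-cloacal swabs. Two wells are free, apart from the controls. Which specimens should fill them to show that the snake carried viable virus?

An image shows viral syncytia only when infectious particles have reached the cells, whatever instrument takes it. Lesions record past damage, so months into infection even a badly affected brain tends to yield nothing. Shedding continues but fluctuates, so choosing among dates improves the odds.

It follows that the first well should receive the swab fluid with the highest qPCR load, clarified and passed through a 0.45 µm filter. Liver and kidney often remain culturable, so their pooled, clarified homogenate takes the second. Confirm growth by supernatant qPCR, and keep the brain for histology.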